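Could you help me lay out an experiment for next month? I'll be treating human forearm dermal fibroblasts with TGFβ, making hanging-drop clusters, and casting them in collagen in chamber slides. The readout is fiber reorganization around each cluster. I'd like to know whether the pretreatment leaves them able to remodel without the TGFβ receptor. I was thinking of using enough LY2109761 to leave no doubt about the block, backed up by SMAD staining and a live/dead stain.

The most important change is to let the collagen readout choose your dose. In your system, LY2109761 suppresses TGFβ-induced remodeling at 2 µM, but that effect is lost above about 10 µM. At 20 µM, the compound induces remodeling through MEK–ERK even if you add no TGFβ. Your two stains would look reassuring at either 2 or 20 µM, so a generous dose could hand you a convincing but false case for receptor independence.

Here is how I would run it.

1. Prepare final concentrations of 20, 6.7, 2.2 and 0.74 µM, plus vehicle. Give the embedded clusters inhibitor 90 minutes before TGFβ, and measure fiber reorganization at 72 hours.

2. Set up a matching set of chambers without TGFβ. The one with 20 µM matters most, since it shows what the compound does unaided. Bring every chamber to the same DMSO content, no higher than 0.2%.

3. Plot the concentrations individually. Suppression at the low end that disappears toward the top is a rebound. Reorganization above vehicle in the chambers without TGFβ is stimulation by the compound. Neither tells you that pretreatment has freed the cells from the receptor.

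4. Take a suppressive dose into the main experiment, which for these cells means 2 µM. Compare it with vehicle, with and without TGFβ, to see how much of the response it removes. Don't creep up to 10 µM for extra assurance, as the turning point is only approximate.

5. If no concentration suppresses, use your SMAD stain to verify the block, and widen the series.

Should you want a second inhibitor, titrate that too. GW788388 also loses suppression above 10 µM here, though you shouldn't assume that it stimulates remodeling alone or depends on MEK.

Keep both stains as supporting checks, run the series first, and base your answer on the 2 µM chambers.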